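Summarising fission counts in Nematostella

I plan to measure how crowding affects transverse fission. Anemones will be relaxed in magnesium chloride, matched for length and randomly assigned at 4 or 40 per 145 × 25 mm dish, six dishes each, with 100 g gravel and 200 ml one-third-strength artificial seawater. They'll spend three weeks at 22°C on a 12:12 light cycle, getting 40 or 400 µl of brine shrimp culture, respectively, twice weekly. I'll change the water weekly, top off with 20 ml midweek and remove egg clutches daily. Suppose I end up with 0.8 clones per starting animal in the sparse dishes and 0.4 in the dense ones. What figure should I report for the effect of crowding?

An anemone in one of your dense dishes gets the same nominal ration, lighting and handling as one in a sparse dish. Both recover from the magnesium chloride early in the three weeks, and both experience similar evaporation and topping off. What differs is the number of neighbours and the amount of their waste in the water.

Ammonia is the obvious concern, since ten times as much food enters the same volume and the water stands for a week. You haven't given the shrimp concentration, but if 800 µl per week contains a few hundred to a few thousand nauplii, each with roughly 0.2 µg of nitrogen, complete conversion would give roughly 0.3–3 mg of ammonia nitrogen per litre just before a change. At 22°C and a pH near 8, only a few percent of that is the toxic un-ionised form. Growth, egg removal and any nitrifiers on the gravel reduce it further, while the shallow dish keeps the water well aerated. Nematostella lives in stagnant marsh pools and tolerates standing culture well, so ammonia poisoning is unlikely to halve fission here. Milder effects of water conditioned by neighbours are part of crowding in a fixed volume. They would need separating only if you wanted to attribute the effect to contact or a particular signal.

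I would report that crowding reduced clone production per starting animal by 50%, from 0.8 to 0.4 over three weeks. That is a dense-to-sparse ratio of 0.5, or 0.4 fewer clones per animal, for 40 versus 4 animals per 200 ml with food matched per starting animal. Your totals would be about 96 and 19 clones, giving a rough 95% interval of 0.3–0.8 for the ratio from counting error alone, which should be widened if your dishes vary more than that.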